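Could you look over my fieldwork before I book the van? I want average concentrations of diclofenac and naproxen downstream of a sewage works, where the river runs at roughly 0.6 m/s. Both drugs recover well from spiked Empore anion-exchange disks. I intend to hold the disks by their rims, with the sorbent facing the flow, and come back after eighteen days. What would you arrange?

Put a 0.2 µm polyethersulfone membrane over each disk, and calibrate both drugs with it in place. Unprotected disks in such currents can start losing their strength around day seven, leaving you with samples you can scarcely process. Save that arrangement for screening lasting one to four days. Evidence for the timing is limited, so inspect spares at your outfall.

Book retrieval once you know how long uptake remains linear. Some herbicides reach half their equilibrium loading in six days despite a membrane, and your drugs need their own curves.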